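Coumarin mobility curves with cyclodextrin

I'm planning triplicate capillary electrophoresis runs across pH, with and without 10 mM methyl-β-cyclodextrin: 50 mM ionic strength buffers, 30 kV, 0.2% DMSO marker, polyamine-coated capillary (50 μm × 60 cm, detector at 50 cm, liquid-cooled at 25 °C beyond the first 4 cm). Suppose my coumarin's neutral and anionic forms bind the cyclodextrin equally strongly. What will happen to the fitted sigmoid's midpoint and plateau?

Once injected, the coumarin exchanges rapidly among four states: free neutral, bound neutral, free anion and bound anion. Methyl-β-cyclodextrin is uncharged, so both neutral states travel with the DMSO, and only the anionic states contribute to mobility after electroosmotic flow is subtracted. The apparent acid dissociation constant is the free value multiplied by (1 + K₂C)/(1 + K₁C), where K₁ and K₂ describe binding of the neutral form and anion, and C is the cyclodextrin concentration. Equal binding makes this factor one. The bound anion, however, carries the same charge on a much larger body and moves more slowly.

Along the way, Joule heating could change both viscosity and ionisation. A rough conductivity of 0.4 to 0.5 S/m gives 40 to 50 µA, or about 2 to 2.5 W/m. That should warm the cooled section by only a few degrees. The first 4 cm will be hotter, but represents just 8% of the path to the detector. Matched ionic strength keeps heating broadly similar across buffers, so the likely pKa error is roughly several hundredths of a unit. Each buffer also draws nearly the same current with and without cyclodextrin, so most of that error cancels. A spurious shift of 0.1 would need a difference of the order of ten degrees between the two series, which is implausible.

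The anion could also linger on the positively charged wall, but a small singly charged solute at 50 mM ionic strength should be retained only weakly, and substantial adsorption would show as tailing. Changes in flow caused by the coating are accounted for by the marker in each run.

The fitted midpoint should therefore stay at essentially the same pKa, while the high-pH plateau shrinks in magnitude and the neutral plateau stays at zero. The new anionic plateau is the average of the free and complexed mobilities, weighted by their fractions, with roughly a few percent of further slowing from viscosity. An unchanged midpoint is thus fully compatible with strong binding.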